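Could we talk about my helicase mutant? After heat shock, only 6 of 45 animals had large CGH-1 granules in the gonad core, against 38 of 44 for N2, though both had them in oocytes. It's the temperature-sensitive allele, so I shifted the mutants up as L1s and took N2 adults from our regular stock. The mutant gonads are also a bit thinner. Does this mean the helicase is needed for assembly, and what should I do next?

Not yet, because genotype is confounded with rearing temperature. Assuming your N2 stock lives at 15 or 20°C, only the mutants grew up warm. Even in wild type, rearing at 24 to 25°C can nearly abolish large heat-induced core granules while sparing those in oocytes, so the shift alone could explain your result. The thinner gonads raise a second possibility, that losing the helicase throughout development leaves a germline that responds poorly. The oocyte granules show that some assembly still happens, but they aren't a positive control for the core.

Next, raise both strains from L1 at both permissive and restrictive temperatures, with and without heat shock. Match them by stage, since warm worms develop faster, and score about 30 per group blind on three days. If warm-reared N2 also lose core granules, as I'd expect, the L1 shift can't tell you whether the helicase is needed. If they keep them, the mutant defect is real.

To separate assembly from development, grow both strains at the permissive temperature and shift them together as young adults for about 6, 12 or 24 hours before heat shock. It's unclear whether short shifts also suppress core granules, so check N2 at each time. Use a known phenotype, such as embryonic lethality if the allele causes it, to confirm inactivation, and check gonad anatomy with DAPI. Measure core CGH-1 intensity too, since less protein could mean smaller granules.

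Granule loss in normal-looking mutant gonads while matched N2 still respond would support a requirement, which I'd confirm by rescue. If even short shifts suppress N2, use RNAi or an auxin degron at 20°C instead.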